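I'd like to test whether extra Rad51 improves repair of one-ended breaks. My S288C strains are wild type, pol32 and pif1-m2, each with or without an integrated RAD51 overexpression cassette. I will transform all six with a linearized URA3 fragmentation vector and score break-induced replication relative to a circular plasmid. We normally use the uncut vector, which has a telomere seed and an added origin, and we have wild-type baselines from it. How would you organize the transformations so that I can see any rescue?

Use pRS416 as the circular control in all six strains, and collect new wild-type baselines with it. Your usual circle is serviceable in wild type and pol32, but in pif1-m2 it can produce no colonies even though it has no break to mend. You would then have no efficiency against which to judge rescue. The telomere seed is the likely culprit, though some other feature of the plasmid could be to blame. pRS416 has no seed, shares your URA3 marker and transforms pif1-m2.

From each preparation of competent cells, set up parallel transformations with 100 ng of cut vector and 100 ng of pRS416. Select on medium lacking uracil and divide the first count by the second. Then compare each overexpressing strain with its partner lacking the cassette, and with the new wild type.

Resist switching only the pif1-m2 pair. Wild type itself gives different efficiencies with the two controls, probably because pRS416 transforms better. Mixing them could exaggerate the mutant's defect and make a complete rescue look partial. Judge the effect of Rad51 entirely from the pRS416 series.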